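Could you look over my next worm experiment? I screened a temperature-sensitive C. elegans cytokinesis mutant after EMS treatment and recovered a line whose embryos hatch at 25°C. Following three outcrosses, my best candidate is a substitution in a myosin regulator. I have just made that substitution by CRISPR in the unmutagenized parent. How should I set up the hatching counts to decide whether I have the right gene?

The usual test is to count at 25°C alone, but that can miss a real suppressor. Even after outcrossing, your isolate may retain helper variants, without which the edited embryos improve yet still die.

Cool the parent in half-degree steps until a few embryos hatch. Then run parent, isolate and edit together at that temperature and every step up to 25°C, scoring hatched over laid for each mother. Half a degree can expose rescue, although no offset suits every allele. If the edit beats the parent only below 25°C, it is a partial suppressor.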